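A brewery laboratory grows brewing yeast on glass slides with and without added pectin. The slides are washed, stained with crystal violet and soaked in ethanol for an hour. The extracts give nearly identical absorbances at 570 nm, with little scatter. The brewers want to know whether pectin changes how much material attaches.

Reporting "no effect" could miss a real difference. If a slide binds dye mass B and ethanol releases fraction r, the extract contains E = rB. Equal extracts imply equal binding only if r is equal, and pectin could change r. Doubling B while halving r leaves E unchanged, however precise the replicates.

Since B = E + leftover dye, measure the leftovers. Soak every drained slide in an equal volume of 10% acetic acid for an hour and read at 570 nm, repeating if color remains. Convert blank-corrected readings to masses using standards in each solvent, then compare the sums.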